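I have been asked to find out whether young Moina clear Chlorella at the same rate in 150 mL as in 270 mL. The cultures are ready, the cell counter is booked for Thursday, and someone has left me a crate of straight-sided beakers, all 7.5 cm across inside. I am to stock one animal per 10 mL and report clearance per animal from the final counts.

If I simply fill these beakers higher, I change shape along with volume. Relatively deeper water slows Moina and reduces clearance, even with oxygen and control algae unaffected. Widening alone generally pushes clearance upward instead. I therefore need one depth-to-diameter ratio, r, with diameter D = (4V/(πr))^(1/3) and depth rD. Choosing 0.4 makes my smaller volume 7.8 cm wide by 3.1 cm deep, and my larger 9.5 by 3.8 cm. This scaling is untested and still alters depth, so I'll repeat both volumes at a second ratio.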